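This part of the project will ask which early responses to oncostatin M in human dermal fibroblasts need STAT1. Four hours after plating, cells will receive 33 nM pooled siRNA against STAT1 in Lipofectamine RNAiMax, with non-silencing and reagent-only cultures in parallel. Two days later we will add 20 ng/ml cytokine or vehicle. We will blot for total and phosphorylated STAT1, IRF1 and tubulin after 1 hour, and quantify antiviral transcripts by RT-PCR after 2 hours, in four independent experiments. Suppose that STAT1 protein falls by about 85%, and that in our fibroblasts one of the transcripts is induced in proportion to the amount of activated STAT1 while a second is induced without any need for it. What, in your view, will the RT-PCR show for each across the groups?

Let's start with what knockdown relies on. Much routine siRNA work uses transformed lines that transfect easily and often sense RNA poorly. Our fibroblasts retain that sensing, so transfection could trigger interferon and raise antiviral transcripts before we add cytokine. To hide induction, it would have to push them near their ceiling. That is unlikely with short duplexes at 33 nM, and comparing unstimulated non-silencing and reagent-only cultures would reveal it.

Could we weaken oncostatin M signalling generally, perhaps by hitting STAT3? That would require substantial off-target silencing, which family resemblance alone does not make likely, and pooling dilutes each duplex's individual effects. Nothing here suggests it, and preserved induction of the second transcript would argue against a general defect.

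We should also distinguish total from activated STAT1. If receptor activity is limiting, a larger fraction of the remaining protein may become phosphorylated, so an 85% knockdown could leave somewhat more than 15% of the signal. Abolishing the difference would take nearly sevenfold compensation, which is unlikely, and our phospho-STAT1 blot measures this directly.

So we expect both transcripts to stay near baseline with vehicle and to rise similarly with cytokine in the two control groups. After STAT1 knockdown, the first transcript's increase above baseline should fall to roughly 15% of the control increase, or somewhat more, tracking phospho-STAT1 relative to tubulin. The second should be induced about normally. We should express all groups against the same control baseline, since knockdown may also lower basal expression.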